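When does a negative result belong to the recipe? Human glial progenitors make few dopamine neurons under the conversion conditions used for fibroblasts. Changing the medium and dropping its chemical cocktail greatly improves the yield, possibly because glia need less pushing to become neurons.

Similarly, a highly charged inhibitor may leave an enzyme crystal's binding site empty at the pH chosen for crystal growth. It can bind in a more acidic soak, possibly because nearby groups must take up protons. Both failures arise under settings chosen for something else.

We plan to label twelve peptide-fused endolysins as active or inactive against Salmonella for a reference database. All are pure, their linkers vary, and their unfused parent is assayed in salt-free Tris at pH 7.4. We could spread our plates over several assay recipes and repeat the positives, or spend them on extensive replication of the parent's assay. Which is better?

The parent's buffer, like the fibroblast medium and the crystal's growth pH, was never selected for these candidates. Those it disfavours would fail in every replicate and enter the database confidently mislabelled.

A fusion can indeed give no drop in viable count in that buffer, yet kill when HEPES replaces Tris or the pH rises to 8.0. The evidence is slender and the mechanism unknown, so neither change is a universal fix.

Take the first option. Cross 20 mM Tris and HEPES with pH 7.4 and 8.0, sampling at 0, 1, 3, 6 and 12 hours at 37°C against matched controls. Confirm at least one log of killing in three independent cultures. Enter rescued fusions as "conditionally active", and consistent failures as "no detectable killing", with the conditions attached.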